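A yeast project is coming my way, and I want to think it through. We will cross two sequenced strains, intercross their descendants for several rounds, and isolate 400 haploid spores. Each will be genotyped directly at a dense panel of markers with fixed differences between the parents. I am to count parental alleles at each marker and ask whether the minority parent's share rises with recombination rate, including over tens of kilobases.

Each marker allele identifies its parent outright in this controlled cross. I would worry about fine detail if software were inferring ancestry tracts, as with Neanderthal DNA in Europeans, where different programs' maps agree only weakly at tens to hundreds of kilobases. That calls for comparing programs scale by scale. My frequencies are simple genotype counts, with no tracts to detect and no ancestry probability cutoff to choose. I'll divide the minority parent's allele count by the number of spores typed at each marker and correlate that with recombination as planned.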